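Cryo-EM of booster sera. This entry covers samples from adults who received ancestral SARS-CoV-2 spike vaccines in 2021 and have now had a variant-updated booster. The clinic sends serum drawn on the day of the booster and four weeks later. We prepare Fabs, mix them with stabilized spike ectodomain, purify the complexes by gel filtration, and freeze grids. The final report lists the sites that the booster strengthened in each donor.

The customary choice, booster spike alone, can miss recalled antibodies. Weak binding can activate B cells through avidity, yet single Fabs may detach before freezing.

1. Include ancestral spike, because recalled Fabs may hold it longer.
2. Mix both bleeds with each spike separately, since each needs its own baseline.
3. Freeze after equal, short delays to keep losses comparable.
4. Report sites that gained on either spike, because either map may be incomplete.
5. Check ancestral-only gains by competition on paired sera, as the supporting evidence is slim and comes from influenza.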